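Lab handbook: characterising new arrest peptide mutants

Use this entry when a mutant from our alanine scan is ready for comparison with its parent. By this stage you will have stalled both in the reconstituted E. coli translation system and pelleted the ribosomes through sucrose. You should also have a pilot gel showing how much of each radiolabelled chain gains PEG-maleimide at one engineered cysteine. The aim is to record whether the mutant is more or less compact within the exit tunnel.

Cysteines that have cleared the ribosome label only partially, and the level they reach belongs to the individual construct. It can differ about twofold, with extended chains sometimes lowest, so the pilot gel alone may point the wrong way.

1. Build single-cysteine versions 20, 25, 30, 35, 40 and 45 residues from the P-site residue. You need both a floor and a plateau, so extend the range if necessary.
2. Incubate complexes on ice for two hours with 1 mM PEG-maleimide (5 kDa), then quench and precipitate peptidyl-tRNA. Uniform handling keeps lanes comparable.
3. Divide the shifted signal by the sum of shifted and unshifted signals, after background subtraction. This removes loading differences.
4. Express each fraction relative to the same construct's plateau. This is the essential step, because it separates burial from generally weak labelling.
5. Record the interval containing the half-plateau point. A larger residue number means that more chain fits in the tunnel, indicating greater compaction.
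6. Run compact and proline-extended references alongside, since boundaries need calibrating for each peptide.
7. Label an RNase-released aliquot to verify that protected sites can react. Even then, only about half may label.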